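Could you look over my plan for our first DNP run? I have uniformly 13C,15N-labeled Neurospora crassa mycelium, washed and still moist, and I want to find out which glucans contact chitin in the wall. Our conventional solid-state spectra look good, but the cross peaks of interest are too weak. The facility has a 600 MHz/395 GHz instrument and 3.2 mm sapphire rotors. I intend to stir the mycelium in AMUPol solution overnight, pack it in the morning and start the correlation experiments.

Replace the overnight stir with grinding. Stirred mycelium can show no enhancement however long you wait, probably because the radical cannot get close to the dense, partly hydrophobic wall polymers. Losing a roughly 30-fold gain means about 900 times more averaging.

Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) and add 50 µL to about 5 mg of mycelium. Grind the two together thoroughly in a small mortar for a full 10–15 minutes. Pack about 3 mg, still well hydrated, and cool it to about 100 K.

Before any correlation experiment, record identical carbon cross-polarization spectra with microwaves on and off. Calculate I(on)/I(off) for the wall's anomeric peaks at 99–105 ppm, and measure their buildup time. Aim for about 30 and 3–5 seconds. If glycerol is enhanced but the wall is not, regrind. If neither is, check the radical and microwaves.

These targets rest on limited evidence and may shift for Neurospora. Since you care about native contacts, also compare conventional spectra before and after grinding.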